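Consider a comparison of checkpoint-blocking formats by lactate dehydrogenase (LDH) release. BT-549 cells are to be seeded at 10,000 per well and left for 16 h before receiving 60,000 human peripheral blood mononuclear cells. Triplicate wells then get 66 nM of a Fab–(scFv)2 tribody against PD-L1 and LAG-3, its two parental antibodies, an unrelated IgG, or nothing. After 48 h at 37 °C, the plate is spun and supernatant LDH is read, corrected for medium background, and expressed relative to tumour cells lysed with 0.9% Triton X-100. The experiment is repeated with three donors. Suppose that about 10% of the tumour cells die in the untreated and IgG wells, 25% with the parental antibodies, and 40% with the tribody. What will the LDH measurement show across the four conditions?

LDH release will be highest with the tribody, intermediate with the parental antibodies, and lowest in the untreated and IgG wells, which should match. Readings should be roughly 40%, 25% and 10% of the Triton maximum, plus a shared background from spontaneous blood cell death. This follows because LDH escapes in proportion to the number of ruptured cells. Could the tribody lyse the lymphocytes it binds and inflate its own reading? It has no Fc region to recruit complement or killer cells, and a lymphocyte holds far less LDH than a large BT-549 cell, so even at six to one, an implausibly large loss would be needed. The steps between conditions therefore reflect tumour killing.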